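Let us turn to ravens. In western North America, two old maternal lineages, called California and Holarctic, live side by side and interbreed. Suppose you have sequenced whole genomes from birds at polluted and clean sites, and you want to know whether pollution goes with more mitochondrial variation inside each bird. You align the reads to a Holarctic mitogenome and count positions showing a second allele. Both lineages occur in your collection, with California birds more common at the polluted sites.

Before you look at those counts, predict them. California birds are farther from your reference, so expect them to show more apparent heteroplasmy. The polluted sites could therefore look damaged purely because of the sequence you chose.

You might hope that great depth, mapping quality above 30 and a 15% minor allele cutoff would save you. Spurious mixtures can pass all three, since more reads simply repeat a systematic alignment error.

What helps is giving each bird a reference from its own lineage. Sort the birds with a coding-region tree, and discard nobody yet. Find a sound, complete mitogenome near the base of each branch. Run every bird against both, separately and with the same settings, and ask whether each lineage has more mixed sites on the other's reference. Do make that check, because the evidence for this effect is narrow and its size in ravens needs measuring.

Only then, using the matched alignments, should you filter samples and compare sites. Even the surviving calls may include nuclear copies or contamination.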